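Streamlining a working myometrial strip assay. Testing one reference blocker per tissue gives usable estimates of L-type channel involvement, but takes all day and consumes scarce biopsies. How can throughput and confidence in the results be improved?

Run strips in parallel and make each serve as its own baseline.

1. Cut four to eight strips per biopsy, about 2 × 2 × 10 mm, including a time-matched vehicle control.
2. If you only need the L-type fraction, use one near-maximal concentration, such as 1 µM nifedipine protected from light. For potency, dose cumulatively from 1 nM, allowing 20 to 30 minutes per step.
3. Confirm on another strip with an unrelated blocker, such as 10 µM diltiazem, since agreement argues against off-target effects.
4. Finish with high potassium to verify the block, then calcium-free solution to define zero.

Analyse force integral relative to baseline and vehicle, with donors as replicates. If baths are limiting, tissue kept overnight at 4°C usually contracts well, but check it against fresh strips first.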